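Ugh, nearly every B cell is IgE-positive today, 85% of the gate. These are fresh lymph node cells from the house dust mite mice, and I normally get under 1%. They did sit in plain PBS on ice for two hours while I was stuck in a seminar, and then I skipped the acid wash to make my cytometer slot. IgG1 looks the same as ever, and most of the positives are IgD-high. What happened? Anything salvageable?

This is almost certainly the skipped acid wash. Most naive follicular B cells express CD23, the low-affinity IgE receptor, and in allergic mice they arrive coated with IgE made by other cells. That explains why your positives are IgD-high while IgG1 is unchanged. Two hours in cold PBS may cost some viability, but wouldn't produce this pattern.

What you can salvage depends on what's left:

1. If you have unfixed cells, acid wash and stain them as soon as possible, ideally using unstained leftovers. Follow your usual protocol, typically about a minute in ice-cold buffer near pH 4, then neutralize immediately, wash and stain with a viability dye included. Run an untreated aliquot alongside. A drop to under 1% confirms the explanation.
2. If you only have the files or fixed cells, keep the IgG1, germinal center and other subset results, provided viability looks reasonable. Acid stripping won't work reliably after fixation. You can look for a distinct IgE-bright population among live, single, IgD-negative, IgM-negative, IgG1-negative germinal center cells, which carry less CD23. Treat that as exploratory, though, and don't pool it with your acid-washed IgE frequencies.
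3. If you need an IgE result from these particular mice and saved serum, run a total or mite-specific IgE ELISA. That measures the antibody response, but a dependable IgE B cell frequency will need fresh nodes.

For next time, hold the cells on ice in medium or PBS with 2% FBS. When the schedule is tight, do the acid wash and stain with a fixable viability dye in the panel, then fix in 1 to 2% formaldehyde for 15 minutes. Washed and kept cold in the dark, they can wait for a slot the next morning.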